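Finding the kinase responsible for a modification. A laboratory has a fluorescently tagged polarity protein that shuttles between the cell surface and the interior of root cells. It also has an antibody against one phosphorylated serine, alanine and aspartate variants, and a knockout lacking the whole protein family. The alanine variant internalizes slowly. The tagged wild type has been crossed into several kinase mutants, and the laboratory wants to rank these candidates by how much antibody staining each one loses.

Establish where the phosphorylated protein can be seen before ranking any kinase. The tempting readout, surface staining in untreated roots, may be blank even with every kinase intact, because the modified molecules may leave and soon lose their phosphate. Slow internalization of the alanine variant points to an internal pool.

First blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If aspartate is recognized while the dephosphorylated and alanine forms are weak, try it as a detection control. Phosphatases cannot erase its epitope, so it can stain at the surface where wild type does not.

Next, stain wild type with and without a trap, such as 10 µM brefeldin A for 30 minutes if trafficking responds to it. Treat the alanine line and family knockout identically. Score surface and interior separately, and require a tag-associated internal gain that the negatives lack.

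Only then rank the mutants by background-subtracted internal staining divided by internal tag signal, across independent runs. Flag mutants that accumulate little tag inside. This approach rests on one antibody, and trapping might itself induce phosphorylation, so confirm candidates independently.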